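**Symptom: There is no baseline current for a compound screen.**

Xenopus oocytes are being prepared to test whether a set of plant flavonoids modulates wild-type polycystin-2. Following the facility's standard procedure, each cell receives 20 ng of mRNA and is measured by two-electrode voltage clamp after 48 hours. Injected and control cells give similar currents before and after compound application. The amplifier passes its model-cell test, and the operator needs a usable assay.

**Interpretation.** Scoring the compounds as inactive would be unjustified, because the assay has no demonstrated channel current to inhibit. Wild-type polycystin-2 can stay undetectable through day 5, even at high doses.

**Remedy.**

1. Inject about 90 ng per oocyte and move screening to day 7. Culture spare cells and water controls alongside.
2. Bathe cells in buffered 100 mM NaCl, omitting calcium because it reduces the signal.
3. Hold at −50 mV and read the current at the end of 400 ms steps spanning −100 to +100 mV, every 20 mV.
4. Before screening, rule out age-related leak. Dominant-negative D643K should suppress the signal at a 1:1 mRNA ratio and leave background unchanged by itself.

**Cautions.** Seven days is one laboratory's working value. Verify it with 30–120 ng on days 5 and 7, judging both signal and survival.

Try this before adopting gain-of-function F604P. Polycystin-1 can increase wild-type current yet decrease the mutant's inward current, so responses to compounds cannot be assumed to transfer either.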